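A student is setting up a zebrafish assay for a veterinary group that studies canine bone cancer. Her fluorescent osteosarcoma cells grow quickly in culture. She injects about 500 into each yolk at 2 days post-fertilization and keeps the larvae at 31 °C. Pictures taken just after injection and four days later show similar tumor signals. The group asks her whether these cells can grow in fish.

**Do the similar signals show that the cells cannot grow?**

No. Yolk tumors may enlarge, stay unchanged, or regress even when another site supports growth. Her pictures could also straddle a rise and fall. For B16 mouse melanoma at this temperature, burden approaches 170% of its starting value on day 3, or 250% for tumor-repopulating cells, before dropping steeply at 5 to 6 days post-fertilization.

**What should she do next?**

She should inject one cell batch into yolk and perivitelline space in separate larvae, hold both at 31 °C, and image daily. Results are mixed across labs, so her cells may never peak. She should sum area × mean intensity over tumor sites to get B, confirming that it scales with injected cell number. A peaked curve calls for B(peak)/B(0) and B(final)/B(peak). Any other calls for B(final)/B(0).

**How should she investigate a drop?**

She should give some larvae a tolerated dexamethasone dose and others vehicle. Rescue, as occurs with B16, would suggest host immunity. It would not demonstrate T-cell rejection, because the drug has many effects and adaptive immunity needs weeks to mature.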